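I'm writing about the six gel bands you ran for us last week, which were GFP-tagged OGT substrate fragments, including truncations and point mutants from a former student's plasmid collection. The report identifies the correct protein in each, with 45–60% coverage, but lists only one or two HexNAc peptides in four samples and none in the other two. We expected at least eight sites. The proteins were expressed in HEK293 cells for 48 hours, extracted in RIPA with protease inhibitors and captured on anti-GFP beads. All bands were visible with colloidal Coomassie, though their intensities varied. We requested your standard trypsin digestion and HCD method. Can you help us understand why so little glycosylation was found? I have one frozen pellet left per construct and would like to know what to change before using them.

The likeliest explanation is that our standard trypsin and HCD workflow missed glycopeptides, compounded by sugar loss during extraction. These results don't establish that the sites are unmodified.

- Coverage may have missed the sites. O-GlcNAc regions often have few lysines and arginines, giving overly long tryptic peptides. A parallel chymotrypsin or Glu-C digest can recover them.
- HCD readily strips O-GlcNAc, hindering identification and localization. EThcD triggered by the HexNAc oxonium ion preserves the attachment.
- Occupancy may be low. Protease inhibitors don't block O-GlcNAcase, and overexpressed substrate can outpace endogenous OGT. Faint bands would suffer most.
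- Some constructs may lack the sites or OGT-binding regions. Please sequence the plasmids, especially the two negatives, so we can search the exact sequences.

Keep the pellets frozen for now, and send us your expected sites. We can map them against coverage, inspect the existing data for m/z 204.087, and search again allowing neutral loss and multiple HexNAc groups per peptide. Uncovered sites would point to digestion, unassigned oxonium-containing spectra to identification, and sites seen only unmodified to low occupancy.

Then try one well-expressed construct, ideally wild type from a fresh transfection:

- Lyse cold in RIPA with protease inhibitors and 10 µM Thiamet-G, and capture on anti-GFP beads promptly.
- Blot 5 to 10% for O-GlcNAc, using RL2, and for GFP. A clear O-GlcNAc band supports going ahead.
- Wash the remainder into detergent-free buffer for on-bead digestion, which avoids poor recovery of long peptides from gels. Request both digests and triggered EThcD.

If that works, process your pellets the same way. If the blot is weak, fresh cultures are the better route, because inhibitor at lysis cannot add missing sugar. Treat cells with 1 to 10 µM Thiamet-G overnight or coexpress OGT, bearing in mind that both raise occupancy above native levels. Glycopeptide enrichment from a larger culture is the fallback.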